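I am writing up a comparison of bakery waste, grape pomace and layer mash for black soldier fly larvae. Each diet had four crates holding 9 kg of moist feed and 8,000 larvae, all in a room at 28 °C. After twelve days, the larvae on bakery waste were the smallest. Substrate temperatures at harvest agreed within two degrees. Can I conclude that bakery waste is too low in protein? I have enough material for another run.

Use that run to record core temperature in every crate at least daily, beginning at filling. Bulk feeds generate heat at different times, some early, probably through microbes, and others as the larvae grow. Neighbouring crates can be over 20 °C apart and still converge by harvest, so your present results fit either heat stress or poor nutrition.

At each visit, also measure pH and edge temperature, note where the larvae sit, and weigh a sample. Express growth in percent per day as 100 × ln(later weight / earlier weight) / days elapsed. Count survivors at the end.

Overlay the curves and look for growth slowing during or after a peak. Compare time above several temperatures, and test the diet-by-time interaction with crate as the repeatedly measured unit.

Similar curves throughout would make heat an unlikely explanation. If they diverge, describe the outcome as feed and rearing conditions combined. To isolate heat, rear each diet cooled and uncooled at equal ration, moisture and density, verifying that the cooled curves match. If cooling narrows the weight gap, heat is implicated.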